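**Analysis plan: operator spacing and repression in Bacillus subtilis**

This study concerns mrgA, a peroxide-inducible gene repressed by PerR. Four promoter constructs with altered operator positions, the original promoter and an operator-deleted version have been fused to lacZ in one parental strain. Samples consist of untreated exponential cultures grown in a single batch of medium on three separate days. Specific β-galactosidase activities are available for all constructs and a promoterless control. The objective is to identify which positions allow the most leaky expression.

**Choice of endpoint.** Specific activity will be the primary endpoint. It can mislead in comparisons of oxidant treatments, because each agent may inactivate the reporter to a different extent. Such comparisons need mRNA data and checks for enzyme damage in extracts and cells. The present samples are all untreated and differ only in their constructs, so those additional measurements are unnecessary.

**Calculation.** Technical replicates will be averaged, and the same day's promoterless activity will be subtracted. Each construct's corrected activity will then be divided by that of the original promoter. The operator-deleted construct will indicate the approximate level expected without repression.

**Statistics.** Log-transformed activities will be analyzed with construct as the factor and day as a block. Ratios will be reported with 95% confidence intervals adjusted for multiple comparisons. Values too close to background to quantify will be flagged and will not serve as denominators.

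**Interpretation.** Positions will be ranked by corrected activity, with the highest regarded as the leakiest. Conclusions will apply to basal expression in this medium.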